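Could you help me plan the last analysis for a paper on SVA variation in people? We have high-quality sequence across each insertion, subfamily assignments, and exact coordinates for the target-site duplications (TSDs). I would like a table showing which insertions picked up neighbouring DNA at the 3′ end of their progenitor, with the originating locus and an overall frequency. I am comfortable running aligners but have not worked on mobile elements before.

Plan on two routes, one for segments long enough to map and one for those that are too short. These events, called 3′ transductions, can be a mere 9 bp or so, often only the progenitor's TSD. The tempting rule of 30 bp plus a unique alignment misses them, and also rejects longer segments shared with sibling insertions in the reference.

Prepare the segments. Put aside any insertion with doubtful boundaries or bases. Align the others to their subfamily consensus and collect whatever non-SVA sequence precedes the downstream TSD, leaving out poly(A) and single tail substitutions. Apply no length filter or repeat mask, and accept segments lacking an internal tail or additional polyadenylation signal.

Match short segments to progenitors. Narrow the candidates using subfamily and shared variants, then align the insertion as a whole to each candidate and its surroundings. Make a call when the extra bases equal the sequence right after the candidate's tail, with its TSD first. Take care not to substitute the new insertion's TSD. Enter nonmatches as unresolved.

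Trace long segments to their origins. Inspect each good alignment. If poly(A) follows it, or one TSD pair encloses it along with an SVA, it is likely a fellow transduced copy. Choose the locus free of these features, which chimpanzee will usually share. Composite segments need their parts mapped separately but contribute one event.

Identify the sources. Look upstream of each origin, in available references and your call set, for an SVA whose TSD is contained in the segment. Sources can be rare or lost, so a clear origin still earns a call. Insertions with the same segment should be grouped and their origins reconciled.

Check for coincidence. Expect about N/4^k random exact matches for k bases across N candidates, and more when the sequence is A-rich. The reliability of short calls has not been measured, so determine your shortest believable match using unrelated SVA flanks. Publish two frequencies, one including the short calls and one omitting them.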